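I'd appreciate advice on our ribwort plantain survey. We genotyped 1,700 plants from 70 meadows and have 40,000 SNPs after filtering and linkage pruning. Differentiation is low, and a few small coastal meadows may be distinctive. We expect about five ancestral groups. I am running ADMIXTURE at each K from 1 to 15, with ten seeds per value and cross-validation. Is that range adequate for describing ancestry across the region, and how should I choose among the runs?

That range is a sensible start. A large, weakly structured sample would need extra care in a BAPS search where K is a ceiling. There the ceiling also controls the initial subdivision, and you may need hundreds of starting clusters to match the score obtained by clustering sites.

You are using ADMIXTURE, which fixes K in each run. Entering 500 would fit 500 ancestry components, with no merging down to a smaller answer, so go ahead with your design.

At each K, compare log likelihoods across seeds and check that the best runs give similar ancestry proportions after aligning labels. Add seeds if they disagree. Plot cross-validation error against K and favour values at or near the minimum, extending the range if the error is still falling at 15. Show neighbouring values when their errors are similar.

Check for close relatives, and inspect the coastal plants in a principal component analysis, since slight differences may not earn their own component. Report the range, seeds and cross-validation errors.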